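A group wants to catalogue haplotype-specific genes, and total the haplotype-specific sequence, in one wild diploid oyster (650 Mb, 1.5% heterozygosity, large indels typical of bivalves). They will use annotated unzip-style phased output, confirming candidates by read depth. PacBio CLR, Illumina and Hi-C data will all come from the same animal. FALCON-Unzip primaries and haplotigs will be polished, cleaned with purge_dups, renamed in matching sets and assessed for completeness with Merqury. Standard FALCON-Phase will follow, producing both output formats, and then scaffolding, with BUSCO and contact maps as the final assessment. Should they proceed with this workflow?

With all three data types coming from one oyster, differences between individuals cannot masquerade as differences between haplotypes. Heterozygosity of 1.5% gives Hi-C reads plenty of variants to phase with, and polishing addresses CLR errors. Purging could remove real hemizygous sequence, but Merqury comes afterwards and should expose a substantial loss. Pseudohaplotype output copies collapsed regions into both phases, which could disguise absences, but the group will annotate the unzip-style output and confirm by depth.

That leaves what happens after the completeness assessment. FALCON-Phase aligns each haplotig to its primary, cuts out the corresponding block and uses Hi-C to assign the pair to phases. It was built around vertebrate genomes, where the two haplotypes are mostly collinear and a haplotig usually has one clear placement. In this oyster, a haplotig carrying a large insertion may align in fragments or ambiguously. Those that fail placement can be left out of the phased output, in either format. Matching names tells the program which primary to try, but does not guarantee a placement.

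The haplotigs most at risk are therefore those richest in the sequence the group wants to count. I cannot tell how much would be lost, but the planned assessments would not tell them either. Merqury would have approved an earlier assembly. BUSCO follows conserved genes, which are seldom haplotype-specific, and contact maps display only retained sequence. Read depth can reject a false candidate, but it cannot recover a gene that never reached annotation. The catalogue could look well validated while both its gene count and sequence total were too low.

They should proceed with one addition, which is to reconcile the haplotigs entering FALCON-Phase against its unzip-style output before annotation, rerunning Merqury on the combined primaries and haplotigs. If the sequence is accounted for and completeness holds, they can continue unchanged. If haplotigs have dropped out, they should restore them as an unphased set, annotate them with the rest, and count their unique portions wherever alignment and roughly half-normal read depth support presence on only one haplotype.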